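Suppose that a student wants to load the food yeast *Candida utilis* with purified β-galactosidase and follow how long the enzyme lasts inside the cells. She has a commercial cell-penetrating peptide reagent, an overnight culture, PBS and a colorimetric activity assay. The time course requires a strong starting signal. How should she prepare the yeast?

Most people would first digest the wall, expecting it to exclude so large an enzyme. With the peptide reagent Xfect, that work is unnecessary. Active tetramer enters intact cells, and total activity, internal plus surface-bound, is similar to that of spheroplasts.

The useful changes are to the culture and buffer. Early-log *C. utilis* in salt-free MES acquires about two and a half times the total activity given by the standard PBS procedure. The gain might reflect charge neutralization by MES, a more porous wall in young cultures, or both.

Regrow the culture in YPD and harvest below an OD600 of 1. Suspend the cells at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without salt. Premix 4 µg of enzyme with Xfect, dosed as the manufacturer directs, for 30 minutes at room temperature. Expose the cells for an hour at 30°C and wash with PBS. At each time point, remove surface enzyme with 1% trypsin in PBS for 5 minutes at 37°C, then wash, lyse and assay alongside a control lacking Xfect.

The student should start her time course with intact early-log cells loaded in MES.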